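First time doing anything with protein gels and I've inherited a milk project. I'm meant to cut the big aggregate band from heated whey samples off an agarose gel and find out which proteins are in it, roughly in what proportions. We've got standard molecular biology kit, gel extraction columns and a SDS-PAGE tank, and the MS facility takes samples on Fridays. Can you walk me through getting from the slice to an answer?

Use SDS-PAGE for rough proportions and MS to confirm identities. Skip the gel extraction columns, which are made for DNA and tend to retain protein.

1. Run duplicate agarose lanes, stain one, and use it to cut the band from the other. Wear gloves to keep keratin out.
2. Refrigerate half the slice for MS. Ask the facility before Friday whether they accept agarose.
3. Weigh the rest, add 1 µl of 4× SDS sample buffer per 3 mg, plus DTT to 100 mM. Heat at 95 °C for 5–10 minutes to break the disulfides linking the aggregates.
4. Load it hot, before it sets, on a 15% or 4–20% gel beside a ladder and 5–10 µg of unheated whey. Run at about 150 V until the dye nears the bottom.
5. Stain with Coomassie and destain. Expect mainly β-lactoglobulin (18 kDa), with α-lactalbumin (14), albumin (66), and possibly lactoferrin (80) or caseins (around 25–35).
6. Measure unsaturated bands in ImageJ and express each as a percentage of the lane total. Proteins stain differently, so these are approximate. Repeat with three separately heated samples.
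7. Submit the saved slice or the SDS-PAGE bands for tryptic digestion and LC-MS/MS against bovine proteins.

If bands are faint, load more whey on the agarose gel. Practise on a spare slice first.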